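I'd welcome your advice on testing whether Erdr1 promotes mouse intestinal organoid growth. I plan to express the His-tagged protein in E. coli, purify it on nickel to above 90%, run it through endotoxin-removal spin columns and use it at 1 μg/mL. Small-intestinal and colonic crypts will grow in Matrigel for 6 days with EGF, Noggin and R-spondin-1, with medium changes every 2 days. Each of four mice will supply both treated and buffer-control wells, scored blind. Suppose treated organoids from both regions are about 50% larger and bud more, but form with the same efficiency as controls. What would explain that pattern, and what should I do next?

A protein made in E. coli can carry endotoxin that the buffer control lacks, but you have a removal step and a modest dose. At a rough post-column level of 0.1–1 EU per μg, the wells would receive about 0.01–0.1 ng/mL LPS. That can stimulate macrophages, but intestinal epithelium is much less responsive, and altering organoid growth generally takes orders of magnitude more. Small-intestinal epithelium also has little TLR4, yet responds as much as colon here. Endotoxin is therefore an unlikely explanation.

The straightforward reading is that Erdr1 promotes epithelial growth after organoids establish. Unchanged formation efficiency suggests that a similar fraction of crypts survives, while greater size and budding point to more stem or progenitor expansion. The paired wells and blind scoring support that reading.

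Next, analyse the paired differences with mouse as the unit (n = 4), run a dose response, and measure EdU incorporation, cell death, Lgr5 and Axin2. Then replate equal numbers of dissociated cells without Erdr1 to see whether treatment has increased the proportion of organoid-forming stem cells.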